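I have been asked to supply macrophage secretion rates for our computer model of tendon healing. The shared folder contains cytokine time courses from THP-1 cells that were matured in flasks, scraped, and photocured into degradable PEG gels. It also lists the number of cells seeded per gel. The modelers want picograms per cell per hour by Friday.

These concentrations reflect both how many cells survived casting and how much each secreted. Flask-matured macrophages can die in a radical cure that spares monocytes, so dividing by cells seeded could understate the rates, and no standard loss factor exists. I will request new gels made with suspension THP-1 monocytes, differentiated in place with 200 nM PMA for 72 hours and then washed, and calculate rates per viable cell. Because labs disagree on this effect, I will also check live and dead counts for both orders before trusting or discarding the old data.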